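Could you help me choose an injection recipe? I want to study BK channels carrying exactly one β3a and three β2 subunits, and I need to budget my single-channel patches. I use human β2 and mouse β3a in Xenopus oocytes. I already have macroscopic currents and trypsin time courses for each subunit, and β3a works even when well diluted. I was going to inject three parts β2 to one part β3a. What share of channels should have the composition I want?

Your recipe would give mostly pure β2 channels. Despite β3a's potency alone and its two- to threefold faster inactivation, even an equimolar mix looks like β2, which has a competitive advantage of roughly fourfold or more. Measure that advantage before choosing a recipe.

First, make both cRNAs in parallel. With β2:α near 1:1, inject one oocyte batch with β3a at 4, 8, 12 and 24 times the β2 amount, alongside single-β controls.

Second, give inside-out patches timed exposures to 0.05 mg/ml trypsin in zero calcium, testing between exposures at +160 and then −160 mV in 10 µM calcium. Continue to completion, and express steady current as a fraction f of its final value.

Third, fit each control to f = [1 − exp(−t/τ)]^n. Exponents near four support full occupancy. You need distinct time constants, and β2's should be about sevenfold longer. Use them to define a = exp(−t/τ2) and b = exp(−t/τ3).

Fourth, and most importantly, replace the injected β2 fraction with p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the β2 and β3a doses. Fit all mixes together with only the advantage s free, once to f = [1 − pa − (1 − p)b]^4 for random mixing and once to f = p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Compare residuals mix by mix. One s should serve throughout.

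Fifth, verify coassembly. Slow tail amplitude against f curves under mixing but falls almost linearly under segregation. Near 1:8, collect at least 40 sweeps per single channel. Mixed channels show immediate, reduced-conductance tail openings at intermediate frequencies, whereas pure β2 never does and pure β3a nearly always does.

Finally, if mixing holds, your target's share is 4p³(1 − p), peaking near 42% at p = 0.75. Inject Q3/Q2 = s/3 from the calibrated stocks. Budget extra patches, because that yield assumes independence, which these fits cannot prove.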